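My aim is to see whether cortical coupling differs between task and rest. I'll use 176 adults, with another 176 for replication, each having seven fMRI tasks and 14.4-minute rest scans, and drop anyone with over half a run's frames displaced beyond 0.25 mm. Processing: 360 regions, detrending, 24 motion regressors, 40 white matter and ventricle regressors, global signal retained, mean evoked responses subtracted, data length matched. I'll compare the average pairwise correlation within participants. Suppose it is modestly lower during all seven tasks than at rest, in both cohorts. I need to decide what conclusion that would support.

Your signal starts as neural activity, passes through blood oxygenation, picks up artifacts, and ends as shared variance relative to total variance. Head motion enters at acquisition, and people often move more at rest, which could raise resting correlations. Your exclusion rule is lenient, but the motion and tissue regressors remove much of that contribution. The remainder would have to survive 64 regressors and favor rest against all seven tasks, including any requiring movement. That is possible, but unlikely to explain the whole effect. Checking whether the difference persists in participants with similar motion across states would size it directly.

Breathing and arousal also contribute widespread fluctuations, which retaining the global signal leaves partly intact. White matter and ventricle regressors capture much of the respiratory component, though some gray matter contribution can remain. Arousal-related neural synchrony is itself part of the state difference, so it mainly limits claims about mechanism.

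Subtracting mean evoked responses then deliberately leaves stimulus-locked coactivation behind. Ongoing fluctuations and trial-to-trial variation reach the final correlation, so your result concerns those, with unequal data length already controlled.

You could conclude that average background cortical functional coupling, measured as residual BOLD correlation, is modestly and reproducibly lower during tasks than at rest, across varied tasks. This is consistent with engagement suppressing shared spontaneous fluctuations. It would not establish that every connection weakens or that regions communicate less, since particular pairs can strengthen while the average falls.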